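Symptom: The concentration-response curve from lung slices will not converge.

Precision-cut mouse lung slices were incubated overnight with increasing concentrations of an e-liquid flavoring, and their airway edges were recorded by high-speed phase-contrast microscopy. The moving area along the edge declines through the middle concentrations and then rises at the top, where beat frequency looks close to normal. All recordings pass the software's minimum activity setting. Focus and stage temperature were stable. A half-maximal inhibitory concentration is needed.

Likely cause: The most heavily exposed slices may be dead. Moving area and frequency share one optical signal, so the activity setting cannot vouch for either. Loose cells or debris might be supplying the movement.

Remedy: Determine survival in the recorded slices, repeating the exposure if necessary. Save medium for lactate dehydrogenase (LDH), film, wash, run resazurin and fix representative slices. Compute viability as 100 × (sample − blank)/(vehicle − blank), using similarly sized controls from the same mouse and run. Examine the airway lining histologically, because whole-slice assays include other cells.

Remove slices from both fits when low viability is supported by high LDH or epithelial loss, and display them separately as cytotoxic. Begin with a 50% limit and settle it using pilot histology. Retain living slices with little movement, accepting frequency only for visible beating with area above noise. If a curve remains unsupported, give the highest no-effect and lowest effect concentrations.

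Verification: This rule is unvalidated in slices. Review the upturn videos, then refit using 30%, 70% and no limit.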